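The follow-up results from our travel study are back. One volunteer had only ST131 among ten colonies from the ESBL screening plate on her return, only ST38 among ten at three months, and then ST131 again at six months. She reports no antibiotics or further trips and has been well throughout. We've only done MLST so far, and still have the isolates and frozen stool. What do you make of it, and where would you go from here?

My best bet is that she carried both lineages throughout, with their proportions shifting. Ten colonies will miss a strain making up 10% of the ESBL population about 35% of the time. Reacquisition, perhaps from a household contact, comes next, then a sample mix-up.

1. Test all three stools with ST131 and ST38 specific qPCR, directly and after selective enrichment, and culture the positives. Include nonselective medium in case ST131 lost its ESBL. Finding it at three months would strongly support persistence.
2. Sequence several isolates per visit. ST131 genomes a handful of SNPs apart suggest persistence or a shared household strain, while distant ones indicate separate strains.
3. If ST131 remains undetectable at three months, check that sample's identity and consider sampling her household.

Aliquot the stool at first thaw to preserve viability.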